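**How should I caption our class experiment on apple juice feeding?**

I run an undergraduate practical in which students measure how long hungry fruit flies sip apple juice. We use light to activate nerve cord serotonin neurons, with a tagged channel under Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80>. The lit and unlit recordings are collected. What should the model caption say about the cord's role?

Most people would caption this "nerve cord activation," but that overlooks brain cells these flies can retain in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters. The SEL cells' position suggests they respond to sugar, so they might affect juice feeding, though that is untested.

Have students stain several brains for serotonin and the channel's tag, then count both clusters. Unless both are unlabeled, write "Sipping during combined activation of nerve cord, SEL and PLP neurons." Name the cord alone only after reproducing an effect with brain expression confirmed absent.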